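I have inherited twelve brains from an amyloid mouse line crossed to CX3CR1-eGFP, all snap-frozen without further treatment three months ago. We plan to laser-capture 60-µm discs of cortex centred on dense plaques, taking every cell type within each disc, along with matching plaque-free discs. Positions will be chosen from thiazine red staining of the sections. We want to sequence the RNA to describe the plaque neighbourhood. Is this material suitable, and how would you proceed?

Yes, snap-frozen brain suits this experiment. Preparation would be a concern if you had to recognize single microglia by their own eGFP, which is usually faint after direct freezing. For that purpose, you would perfuse with sucrose and soak the unfixed brain in it overnight before freezing. Your positions come from a dye applied after sectioning, and it binds insoluble deposits that stay in place, so you can work as usual.

Cut thin cryosections and transfer the slides from −80 °C directly into 70% ethanol for a minute. Apply 0.165% thiazine red in 75% ethanol for another minute, then rinse three times, 15 seconds each, in 75% ethanol. Follow with one-minute baths of 95%, 100% and 100% ethanol and two five-minute changes of xylene. Dry the slides under vacuum for an hour or more, and finish collecting within three hours of taking them out.

Pool equal areas of plaque and control tissue from the same cortical layers of each mouse. Since you did not handle these brains yourself, check RNA integrity on a spare section from each.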